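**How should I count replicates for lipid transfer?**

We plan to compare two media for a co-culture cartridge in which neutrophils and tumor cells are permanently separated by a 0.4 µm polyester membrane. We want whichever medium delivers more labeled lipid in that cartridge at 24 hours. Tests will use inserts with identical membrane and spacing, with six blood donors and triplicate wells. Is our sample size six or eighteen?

**Best answer**

First ask whether the partition distorts what you want to know, since replication can't repair blocked delivery. An antibiotic can look ineffective against biofilm in an implanted tube, probably because tissue seals the bacteria off. Similarly, these inserts can understate neutrophil lipid transfer, possibly by excluding large vesicles and droplets, and so falsely suggest that contact is needed.

That exclusion may well occur in your wells. However, your cartridge has the same membrane, and delivery through it is precisely your question. Lipid held back in the test would be held back in use.

Go ahead with the inserts. Your sample size is six: split each donor's cells between the media, average the background-subtracted triplicates, and analyze the six paired differences.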